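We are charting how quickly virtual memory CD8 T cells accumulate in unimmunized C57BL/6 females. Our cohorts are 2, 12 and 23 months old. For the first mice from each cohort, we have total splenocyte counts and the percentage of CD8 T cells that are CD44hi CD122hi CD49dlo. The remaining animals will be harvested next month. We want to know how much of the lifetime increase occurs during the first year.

The 12-month cohort sits at the peak of a second population in this gate, the Ly49+ CD8 regulatory T cells (Tregs).

The cytometer records both cell types as CD44hi CD122hi CD49dlo. The measured frequency G is therefore V + R, where V represents Ly49− virtual memory cells and R represents Ly49+ cells. Between two ages, ΔG = ΔV + ΔR.

R would cancel if it stayed constant. However, Tregs rise until about 10–12 months and later decline, while virtual memory cells keep accumulating. G thus overstates the early gain and understates the late one.

Define f = R/G. Substitution gives **V = G × (1 − f)**. Because f changes with age, it must be measured in every mouse.

1. Give anti-Ly49C/F/I/H, clone 14B11, its own channel. Add Ly49A and Ly49G2 for stricter exclusion.
2. Select live singlet CD3+ CD8β+ lymphocytes, then CD44hi cells, then CD122hi CD49dlo cells. Their share of CD8 cells is G.
3. Set the Ly49 boundary using naive CD8 cells as the negative reference and NK cells as the positive reference. The positive share of the gate is f.
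4. Calculate V and R as fractions, and multiply each by the spleen's CD8 T cell count to obtain absolute numbers.
5. Confirm in a fixed aliquot that Helios is strongly enriched among Ly49+ cells. Foxp3 will not identify them. Call this fraction Treg-enriched, since its Helios− members remain unclassified.

Allow extra animals at 23 months, when individuals vary widely. The files already collected describe only the mixture and cannot be corrected with a borrowed f.

This reasoning rests on C57BL/6 spleen data, and laboratories do not all agree. Plot both fractions against age to see whether the pattern holds in your colony.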